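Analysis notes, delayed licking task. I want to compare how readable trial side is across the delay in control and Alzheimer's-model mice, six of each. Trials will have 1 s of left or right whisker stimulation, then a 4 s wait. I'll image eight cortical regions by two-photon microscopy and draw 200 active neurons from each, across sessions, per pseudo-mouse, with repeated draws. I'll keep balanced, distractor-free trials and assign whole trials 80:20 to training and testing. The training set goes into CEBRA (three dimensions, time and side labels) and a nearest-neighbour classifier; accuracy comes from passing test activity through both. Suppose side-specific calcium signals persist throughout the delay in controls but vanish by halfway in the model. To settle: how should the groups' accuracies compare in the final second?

My first thought is that CEBRA is given the side labels, so it could separate left from right even where the activity contains no side information. With 1,600 neurons, it may well do that for training trials by fitting noise. But I'm scoring held-out trials, which pass through the fitted encoder and classifier without their labels. Memorised noise won't predict their side, and splitting by whole trials keeps neighbouring, correlated frames from landing in both sets. Repeated draws don't change that, provided I refit each time and each recorded trial stays on one side of the split within a draw.

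Next I wonder whether early information could carry into the final second. Calcium indicators decay slowly, and the encoder can use a short window of neighbouring frames. However, I've supposed that the calcium signals themselves vanish by two seconds into the delay, which already accounts for indicator decay. The encoder would have to reach back more than a second to rescue even the start of the final second, whereas a typical ten-frame window spans well under that on either side at usual imaging rates. Time labels can organise the embedding, but with balanced trials, knowing the time tells me nothing about side.

Pooling across sessions also discards real trial-by-trial correlations, which could shift the absolute accuracy. It preserves each neuron's side preference, though, so it should neither erase a persistent signal nor create an absent one.

I therefore expect controls to stay well above chance in the final second, while the Alzheimer's-model mice sit near 50%, having declined to that level by about mid-delay. The exact control accuracy depends on signal strength, but the held-out comparison should clearly favour controls.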